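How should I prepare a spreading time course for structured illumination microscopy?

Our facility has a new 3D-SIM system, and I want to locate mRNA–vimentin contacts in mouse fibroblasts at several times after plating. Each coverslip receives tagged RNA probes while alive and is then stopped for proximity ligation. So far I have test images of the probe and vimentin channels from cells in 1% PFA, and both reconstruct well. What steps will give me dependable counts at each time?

Best answer: The biggest decision is how you stop the cells, because no microscope can resolve a ligation product that never formed. Your RNA is labeled before fixation, which leaves you free to accommodate vimentin. Methanol and then acetone yields more RNA–vimentin puncta than 1% PFA, including PFA made in cytoskeleton-stabilizing buffer, and probe signal is not detectably reduced. Ordinary antibody staining can look alike in the two cases, so base the decision on ligation counts.

Prepare each time point as follows.

1. Deliver the probes and allow a 15-minute recovery in growth medium.
2. Stop the cells with 10 minutes of methanol, and permeabilize with 2 minutes of acetone. Both are normally used undiluted at −20 °C. Wash in PBS three times.
3. Perform proximity ligation with titrated antibodies, initially diluted two to twenty times further than for your test images.
4. Acquire each cell from top to bottom, keeping reconstruction settings and thresholds constant.
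5. Divide the number of puncta by the RNA probe volume. Also record what percentage of that volume overlaps ligation signal.

Validate this at a single time point before collecting the series. The advantage has been characterized only narrowly, and its cause is unknown, so its size could differ with your antibody. Alongside the solvent-fixed coverslips, prepare some with 1% PFA for 10 minutes and 0.2% Triton X-100 for 5 minutes. Measure approximately 30 cells per treatment, then repeat on another day.

Give both treatments two negative controls. Probes lacking the tag should produce roughly 0.2% overlap or less, although measured volumes depend on the optics. Cells exposed to 6 mM acrylamide for 4 hours to break down vimentin should be almost free of puncta. Compare probe volumes to catch RNA loss, and examine the filaments for damage. Among preparations that pass, take the one with the highest specific signal, and read the resulting time course as relative changes in contact.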